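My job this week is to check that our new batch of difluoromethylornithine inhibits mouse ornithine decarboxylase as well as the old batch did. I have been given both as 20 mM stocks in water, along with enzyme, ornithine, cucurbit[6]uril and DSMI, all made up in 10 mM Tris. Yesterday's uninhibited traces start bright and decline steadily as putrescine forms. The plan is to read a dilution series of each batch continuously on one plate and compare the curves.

Will anything I add with the inhibitor take away the signal range? That happens with this reporter when compounds arrive in DMSO, which competes with DSMI for cucurbit[6]uril and removes most of the fluorescence at ordinary vehicle levels. Both of these stocks are in water, and everything else is in Tris. There is no DMSO to compete, so the continuous assay can go ahead as planned.

I will prepare the two series side by side in triplicate and give the uninhibited controls the same volume of water. Because this inhibitor acts irreversibly, both batches must have the same preincubation time with the enzyme. The usual enzyme-free wells, with and without inhibitor, will show any drift or direct effect on the reporter.

Then I will start the reactions with ornithine, take the early slopes, subtract the blank slope and express each rate as a fraction of the control. With clean blanks, a trace that stays high means inhibition. If the two dose curves agree within replicate scatter, I will accept the new batch.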